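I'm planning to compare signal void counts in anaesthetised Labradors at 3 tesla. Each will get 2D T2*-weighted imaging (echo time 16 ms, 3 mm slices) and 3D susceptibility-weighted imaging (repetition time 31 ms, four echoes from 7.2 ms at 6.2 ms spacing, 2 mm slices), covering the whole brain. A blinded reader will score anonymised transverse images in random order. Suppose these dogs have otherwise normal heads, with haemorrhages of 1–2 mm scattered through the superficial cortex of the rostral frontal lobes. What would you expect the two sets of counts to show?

Ordinarily we would expect susceptibility-weighted imaging (SWI) to find more tiny haemorrhages, because thinner slices and phase weighting make them more conspicuous. But let's sketch where these lesions sit. A Labrador has large, air-filled frontal sinuses, separated from the rostral frontal cortex by thin bone. At 3 tesla, that boundary distorts the field over the very tissue we want to score.

Would both sequences suffer equally? Our SWI echoes fall at 7.2, 13.4, 19.6 and 25.8 ms. The early echoes and thinner slices limit dropout, but the later ones dephase heavily. Steep background phase can also survive filtering, so the phase mask paints extra darkness onto the cortex. The T2* image has dropout too, but no phase mask. We need only a few millimetres of additional artefact to swallow a superficial 1–2 mm lesion, which is quite plausible here.

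We should therefore expect both sequences to undercount, with SWI probably showing fewer identifiable voids than T2* beside the sinuses, although the margin depends on reconstruction. SWI should regain its advantage farther away. We should pilot a few dogs, inspect the early-echo magnitude images, record obscured cortex as unassessable, and compare counts separately in regions readable on both sequences.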